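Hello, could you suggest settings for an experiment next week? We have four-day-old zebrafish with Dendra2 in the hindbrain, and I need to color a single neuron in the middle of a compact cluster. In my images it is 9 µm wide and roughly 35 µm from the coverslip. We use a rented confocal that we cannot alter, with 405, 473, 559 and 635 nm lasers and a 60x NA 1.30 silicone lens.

Your instrument is sufficient as it stands. Leave 405 nm off, as it would redden cells over and under your neuron. Use primed conversion through the silicone lens, whose high NA should restrict the mark to about 4–8 µm in depth.

Deliver 4 µW at 473 nm together with 2 mW at 635 nm, measured at the specimen. Sweep a central 4 µm circle at 2 µs per pixel for several seconds to a minute. Evidence in live tissue is limited, so check the neighbors in a z-stack excited at 559 nm.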